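A virologist would naturally assume that waiting a week gives a cleaner count of integrated HIV reporter copies in dividing T cells. But I read that the count falls meanwhile, probably because cells expressing viral genes are outgrown. A drug that both blocks integration and silences the remaining copies can therefore look ineffective.

I also read about hamster cells that lack certain surface sugars and serve as negative controls for binding. Sugar-making cells of unknown origin can overrun a stock within weeks, until mutant and parent bind alike. The mechanisms may differ, but in both cases growth changes which cells get measured.

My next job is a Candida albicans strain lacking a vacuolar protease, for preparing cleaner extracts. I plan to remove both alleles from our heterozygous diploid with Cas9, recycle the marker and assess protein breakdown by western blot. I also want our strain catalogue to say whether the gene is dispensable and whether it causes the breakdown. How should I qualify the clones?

My colonies will also be whatever has managed to grow. The deletion is the possible handicap, like viral expression, and a cell that tolerates it would prevail as the silent ones seem to. The particular fact about Candida is that independent, PCR-verified nulls can all show chromosome-scale loss of heterozygosity (LOH), possibly because it lets them live. Their agreement could make a needed gene look dispensable, and newly homozygous variants could raise or lower breakdown.

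Subcloning repairs the hamster stock, but my clones may contain no unchanged cells to recover. So I will sequence the immediate parent, every null, single-allele deletions and unrelated edits, looking genome-wide for allele fractions that move from 0.5 to 0 or 1. LOH restricted to nulls would suggest selection. If all have large tracts, I will catalogue them as viable only as tested in that altered background, and compare breakdown in each with its own add-back.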